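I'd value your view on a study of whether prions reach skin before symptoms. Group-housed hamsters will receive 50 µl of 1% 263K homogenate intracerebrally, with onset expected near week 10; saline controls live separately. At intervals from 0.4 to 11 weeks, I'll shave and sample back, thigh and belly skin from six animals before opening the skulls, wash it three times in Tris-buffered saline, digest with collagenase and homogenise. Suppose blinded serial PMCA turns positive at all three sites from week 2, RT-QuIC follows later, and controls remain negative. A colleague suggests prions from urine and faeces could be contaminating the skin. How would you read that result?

If the conclusion of early skin involvement were wrong despite clean controls, the likeliest blind spot would be housing. Separately housed saline animals test reagents and handling, but never encounter contaminated bedding. Prions adhere to surfaces, three washes cannot guarantee their removal, and serial PMCA detects minute amounts, so the colleague's mechanism is possible.

To explain the result, however, excreta would have to deposit detectable seeds on all three sites by week 2, only a fifth of the way to onset, and these would have to survive shaving and washing. Shedding is low even in clinical disease and should be far lower this early after intracerebral inoculation. Soiling should also favour belly and thigh over back, although huddling and grooming weaken that distinction. Excreta could contribute near onset, but are an unlikely source of the first positives.

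The other source invisible to saline controls is the inoculum itself. Each animal receives about 0.5 mg of infected brain, some of which can escape into blood or leak from the needle track. That is ample for PMCA, but it should be most evident in the first days and then decline. Here the earliest samples are negative, PMCA turns positive afterwards, and RT-QuIC, presumably the less sensitive assay in this tissue, follows later. That sequence indicates accumulation. Taking skin before opening the skull also removes the main route of contamination at dissection.

The best reading is therefore that prion seeding activity reaches the skin by about week 2, roughly eight weeks before symptoms, and subsequently increases. This does not establish replication within skin or its infectious titre. Uninoculated cage mates sampled at matching times, together with PMCA of the shaved hair and washes, would test the colleague's suggestion directly. They should be negative in the early weeks, and late positives among them would not overturn the early finding.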